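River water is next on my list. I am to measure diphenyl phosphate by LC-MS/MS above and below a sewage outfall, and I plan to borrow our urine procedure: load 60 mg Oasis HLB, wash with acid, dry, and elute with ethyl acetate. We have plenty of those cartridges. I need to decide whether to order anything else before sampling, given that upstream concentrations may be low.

This compound gives me reason to pause. From urine, that procedure recovers it much less well than one using 30 mg Bond Elut Plexa. River water may show the same gap, but I need a measurement in that matrix to justify a purchase. Good recovery of other compounds wouldn't reassure me, since most do well on either cartridge.

I'll borrow some Plexa and pool water from the sites. Each sorbent gets a reagent blank, an unspiked river sample, three portions spiked before loading, and three whose eluates I spike before drying down. I'll use labeled diphenyl phosphate if the pool contains the native compound. Plexa takes 1 mL of 1% formic acid in 5% methanol as its wash and 1 mL of ethyl acetate as its eluent. HLB takes 2 mL of each.

The area from spiked water, as a percentage of the area from spiked eluate, is my recovery. Comparing spiked eluate with a solvent standard separately shows suppression.

If HLB comes out near 100%, I'll use our stock. I'll order Plexa only if HLB loses a lot and Plexa clearly improves on it.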